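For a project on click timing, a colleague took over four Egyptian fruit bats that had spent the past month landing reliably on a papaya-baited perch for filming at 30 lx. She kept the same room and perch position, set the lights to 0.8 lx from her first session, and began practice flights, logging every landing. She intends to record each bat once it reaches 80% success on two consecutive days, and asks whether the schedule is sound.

Landing scores like hers arise from a bat both knowing where the perch is and managing to reach it. Starting in near darkness can be a problem when naive bats still have to learn the location, and those animals should be trained in the light first. Hers already learned this perch, in this position, during a month of well-lit filming. Beginning at 0.8 lx is therefore appropriate. She should carry on as planned, leave the layout alone, and record each bat when it meets her criterion.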